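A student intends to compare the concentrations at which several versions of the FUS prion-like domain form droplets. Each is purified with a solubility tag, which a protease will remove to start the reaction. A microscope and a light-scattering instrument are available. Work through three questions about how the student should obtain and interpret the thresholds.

Incubate sealed samples for 12 hours, score every version at that same time, and state the time with each threshold.

**1. How is the comparison carried out?**

Concentrate the proteins, tags still attached, in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA. Make a concentration series of each, going up to about 300 µM for weak interactors. Add 1 µM protease, load the chambers and seal them at once, because evaporation raises the protein concentration. Confirm digestion in a separate aliquot after about 30 minutes. Keep the chambers at 20°C and image them 12 hours after protease addition. The lowest concentration with droplets is an apparent threshold, since condensation may still be developing.

**2. If a sample is clear and monomeric after one hour, is it below the threshold?**

That does not follow. Purified FUS prion-like domain can stay clear for about 10 hours after cleavage and then produce droplets. The freshly cleaved domain also runs as a monomer in light scattering when loaded at a concentration that later condenses. Scoring early therefore risks setting the threshold too high or missing condensation altogether. The likely reason is slow nucleation: starting a droplet means crossing an energy barrier, so a supersaturated solution can remain clear, especially near the phase boundary.

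**3. What should the student do if the thresholds keep drifting?**

Add a trace of preformed droplets to freshly cleaved protein at a concentration that later condenses, and watch it beside an unseeded control for two hours. Seeds that fail to grow call for checking cleavage, oxidation and evaporation, because late droplets could reflect an altered sample. The more likely result is prompt growth in the seeded sample alone, which supports a nucleation barrier. On seeing that, the student should extend the incubation equally for all versions and report the thresholds with the new time.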